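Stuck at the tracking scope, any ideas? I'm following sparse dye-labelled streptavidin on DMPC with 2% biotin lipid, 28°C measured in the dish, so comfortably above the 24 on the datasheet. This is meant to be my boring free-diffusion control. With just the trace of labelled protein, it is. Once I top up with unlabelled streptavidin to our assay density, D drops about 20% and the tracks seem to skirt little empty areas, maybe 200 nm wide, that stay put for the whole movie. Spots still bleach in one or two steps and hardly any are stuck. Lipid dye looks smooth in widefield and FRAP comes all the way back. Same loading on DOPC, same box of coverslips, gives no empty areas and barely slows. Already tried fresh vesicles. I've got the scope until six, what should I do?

Warm that same dish to 37°C, wait 15 minutes and track again. My bet is that the empty areas are small gel domains induced by the streptavidin. The datasheet's 24°C is for bare, free membranes. On glass the transition can be broader and a few degrees higher, and dense protein on the anchor lipids may raise it by several more, which would explain why trace loading and DOPC are fine. Pinned gel islands would divert your tracks while escaping widefield imaging, and FRAP recovers fully as long as the fluid around them stays connected.

Take several movies at 28°C first, then at 37°C, then back at 28°C, refocusing and keeping the same field if you can. Pool the localisations into a map for each, using equal numbers because sparse sampling also leaves gaps. If time allows, repeat with trace protein only. Warming speeds everything up, so compare the ratio of loaded to trace D.

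If the holes vanish and return, and the 20% gap shrinks when warm, it's very likely lipid phase. If they persist, consider islands of packed streptavidin, though your DOPC result and lack of stuck spots argue against that. Premix labelled and unlabelled protein on a fresh bilayer, since topping up afterwards can leave islands dark. Protein islands should then contain immobile spots. If it's still unclear, book AFM at 28°C another day and scan before and after adding streptavidin.

Save the last 45 minutes for DOPC at assay density, which is the better free-diffusion control anyway. If you need DMPC, run it at 37°C once the maps look clean at full loading.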